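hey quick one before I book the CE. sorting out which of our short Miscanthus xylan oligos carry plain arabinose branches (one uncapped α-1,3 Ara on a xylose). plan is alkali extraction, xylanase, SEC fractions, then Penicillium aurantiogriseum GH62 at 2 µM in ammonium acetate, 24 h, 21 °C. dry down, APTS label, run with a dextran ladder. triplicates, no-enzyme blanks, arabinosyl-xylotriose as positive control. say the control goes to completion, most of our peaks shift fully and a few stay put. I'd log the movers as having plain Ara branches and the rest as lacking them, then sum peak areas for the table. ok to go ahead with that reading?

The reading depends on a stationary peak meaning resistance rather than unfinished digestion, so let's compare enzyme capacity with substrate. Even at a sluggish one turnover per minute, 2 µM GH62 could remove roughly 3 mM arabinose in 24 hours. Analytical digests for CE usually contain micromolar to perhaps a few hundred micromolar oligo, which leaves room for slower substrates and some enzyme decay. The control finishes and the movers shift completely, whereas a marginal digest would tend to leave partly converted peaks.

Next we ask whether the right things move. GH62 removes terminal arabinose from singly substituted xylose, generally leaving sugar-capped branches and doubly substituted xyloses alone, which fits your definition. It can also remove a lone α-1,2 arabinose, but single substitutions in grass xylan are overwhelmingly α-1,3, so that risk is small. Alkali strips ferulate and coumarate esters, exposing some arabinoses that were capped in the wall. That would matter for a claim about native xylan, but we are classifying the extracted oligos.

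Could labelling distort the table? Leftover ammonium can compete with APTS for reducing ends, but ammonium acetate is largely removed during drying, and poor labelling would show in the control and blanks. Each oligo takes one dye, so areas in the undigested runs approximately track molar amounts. The sums are only right, though, if every oligo with a plain branch moves. Could one carry the correct linkage and still resist? GH62 has to bind the backbone around the branch, so a second arabinose or a glucuronic acid on the neighbouring xylose could get in its way. Grass xylan carries both, and neither is removed by alkali. Xylanase also cuts poorly within heavily decorated stretches, so clustered branches are likely to survive in your fractions.

If such an oligo cannot sit properly in the enzyme, spare capacity and a long incubation need not help. It would stay put while the others shifted fully, just as you describe. Arabinosyl-xylotriose has no neighbouring decoration, so its digestion cannot exclude this. We would risk putting whole peaks in the wrong column and undercounting plain arabinose. Results on tolerance of crowding vary between labs, so this needs checking on your own material.

Book the CE and count the movers, but log the stationary peaks as GH62-resistant and unassigned. Digest separate aliquots of those fractions with a GH51 arabinofuranosidase, which can remove crowded arabinose, and compare them with the blanks. A shift with GH51 alone suggests a plain branch that GH62 missed. Leave peaks that resist both unassigned, and report the GH62 total as a minimum.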